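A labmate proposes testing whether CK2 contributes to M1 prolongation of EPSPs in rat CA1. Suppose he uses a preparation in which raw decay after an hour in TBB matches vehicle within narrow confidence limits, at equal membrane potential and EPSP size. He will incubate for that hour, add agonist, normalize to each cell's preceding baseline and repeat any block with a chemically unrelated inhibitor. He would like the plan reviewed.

The concern with such designs is an inhibitor that changes the reference value. In room-temperature slices from young rats, CK2 inhibitors slow EPSP decay without any agonist, and TBB does so with SK channels blocked too. TBB can then seem to eliminate the M1 effect even as the agonist lowers somatic SK current by roughly half. Dividing by the incubated baseline masks the slowing.

That outcome is not consistent across laboratories, which is why each should check raw decay against vehicle. A slower baseline or a loose comparison would leave a lost response uninterpretable. Apamin-sensitive current would then be the appropriate readout, for somatic questions only.

Here, raw decay agrees closely with vehicle under the very conditions he will use, and the limits are tight enough to exclude a meaningful difference. Normalization therefore has no shift to mask, and he has no need to switch readouts. His second inhibitor already provides the appropriate confirmation of a block. He should run the experiment as proposed.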